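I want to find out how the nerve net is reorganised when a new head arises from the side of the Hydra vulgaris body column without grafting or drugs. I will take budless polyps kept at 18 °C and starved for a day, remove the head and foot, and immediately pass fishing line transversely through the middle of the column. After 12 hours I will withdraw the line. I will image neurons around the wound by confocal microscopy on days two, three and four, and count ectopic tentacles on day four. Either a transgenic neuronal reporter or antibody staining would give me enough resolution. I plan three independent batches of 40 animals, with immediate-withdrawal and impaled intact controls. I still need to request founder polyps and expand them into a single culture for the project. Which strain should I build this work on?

A neuronal reporter would be convenient, but choosing one also chooses the genetic background. The usual transgenic lines derive from AEP, because it readily supplies embryos for injection. Strain 105 is a standard background for regeneration and patterning work. Both are called Hydra vulgaris, yet they are substantially diverged, and I shouldn't assume that they respond alike to a fishing line.

That matters because I am asking a lot of this wound. Either strain should regenerate a head at a cut end, but a hole in the flank normally just heals. Here it has to sustain enough Wnt signalling over 12 hours to establish an organiser, while the regenerating apical end is restoring head inhibition. Modest differences in inhibition, column length or healing speed could turn a usable frequency of ectopic heads into almost none. Good regeneration in a reporter line would tell me little about that race.

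Would my design expose the problem? Budless animals make confusion with an existing bud unlikely, and fixed temperature and starvation limit physiological variation. The immediate-withdrawal and intact controls test the need for prolonged injury and for removing the ends. But in an unresponsive strain every group would simply be negative. Three batches from one culture would repeat the same failure, after weeks spent expanding it.

What would I gain for that risk? A reporter would let me follow one animal over time, but my plan needs only views on days two, three and four, and antibodies resolve enough. Staining means fixing separate animals each day, so only part of each batch will reach the tentacle count, and I won't know the eventual fate of the early wounds. That makes a high induction rate all the more valuable. Nothing I need to measure requires AEP.

I will request 105 and use antibody staining. I am moderately confident that it is the safer background, though mechanism alone cannot tell me its induction rate. As soon as the founders yield a few dozen spare polyps, I will run the impalement once and check for ectopic tentacles on day four, before committing to the full expansion.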